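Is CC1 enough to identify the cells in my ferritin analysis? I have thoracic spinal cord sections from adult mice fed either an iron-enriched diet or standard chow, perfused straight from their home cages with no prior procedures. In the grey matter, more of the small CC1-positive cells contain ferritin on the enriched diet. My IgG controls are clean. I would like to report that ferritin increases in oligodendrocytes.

The standard practice is to read CC1-positive cells as mature oligodendrocytes, and it can fail near a fresh spinal contusion, where grey matter neurons may become CC1-positive by 24 hours. In that setting you would need an independent marker such as SOX10. However, that labelling follows injury, and your mice came from their cages with intact cords. CC1 is suitable here. Calculate the ferritin-positive fraction of CC1-positive cells per mouse at matched spinal levels, compare the diets, and report an increase in oligodendrocytes if the difference holds.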